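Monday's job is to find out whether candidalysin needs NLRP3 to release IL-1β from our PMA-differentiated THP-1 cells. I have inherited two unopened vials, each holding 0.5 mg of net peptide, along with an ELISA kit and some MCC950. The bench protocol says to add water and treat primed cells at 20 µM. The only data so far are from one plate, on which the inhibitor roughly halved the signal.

This peptide is hydrophobic, so water probably leaves much of it as microparticles. Those would hide its potency and could activate NLRP3 on being swallowed, which might explain that plate. I'll dissolve one vial directly in 151 µL of neat DMSO, giving 1 mM, and try 0.1, 0.3 and 1 µM against matched 1% DMSO controls. The other gets water, since findings differ across labs and I need my own comparison. I'll look for particles at 200× before repeating MCC950 on both. Inhibition confined to the particulate sample would suggest an artefact.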